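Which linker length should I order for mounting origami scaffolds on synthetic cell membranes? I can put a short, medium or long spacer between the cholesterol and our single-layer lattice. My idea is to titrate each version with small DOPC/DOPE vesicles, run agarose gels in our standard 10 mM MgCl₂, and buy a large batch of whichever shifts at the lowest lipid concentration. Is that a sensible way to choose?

That ranking is useful only if the cholesterol causes the shifts. In 10 mM Mg²⁺, a flat lattice can attach to DOPC/DOPE without any anchor, which could make a poor linker look as good as the best. How much this would affect you is uncertain, since the evidence is qualitative gels and findings conflict between labs.

Check by running a cholesterol-free lattice with and without your top lipid concentration. Use your standard buffer and add no extra salt, which might mask sticking. Alongside, test that pair with magnesium removed from origami, vesicles, gel and running buffer, holding the samples in 50 mM HEPES, 500 mM NaCl, pH 7.6. Verify the exchanged lattice by atomic force microscopy and by a single sharp band without lipid.

An unshifted control in standard buffer lets you proceed as planned. A shift under both conditions needs another explanation before you order. If removing magnesium abolishes the control's shift and preserves the fold, compare all three spacers that way and buy the one that needs the least lipid.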